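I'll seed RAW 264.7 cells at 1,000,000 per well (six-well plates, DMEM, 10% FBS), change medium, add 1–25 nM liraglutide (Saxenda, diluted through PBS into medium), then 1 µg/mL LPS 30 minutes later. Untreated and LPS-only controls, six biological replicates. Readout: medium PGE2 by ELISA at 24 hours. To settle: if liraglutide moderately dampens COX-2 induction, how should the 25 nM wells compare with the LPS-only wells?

PGE2 begins as arachidonate released by living cells, so cell loss could mimic reduced COX-2 induction. A 30% fall would require losing roughly that share of producing cells, which is implausible with 25 nM liraglutide. Saxenda is diluted about 64,000-fold, leaving its phenol preservative near 1 µM, far below cytotoxic levels.

COX-2 then converts arachidonate to PGH2, which is divided among PGE2, PGD2 and other products. Limited substrate or synthase capacity could soften the effect of having less COX-2. However, LPS-driven output in these cells depends strongly on that enzyme, so complete masking is unlikely.

The PGE2 is exported rather than stored, leaving little behind with the cells. Some degrades or binds albumin over 24 hours, but the fraction should be similar in both groups. At the ELISA, stimulated medium will probably contain nanograms per millilitre or more, so routine dilution into the standard range preserves the difference.

If liraglutide moderately dampens COX-2 induction, the 25 nM wells should contain moderately less PGE2 than the LPS-only wells, while remaining well above untreated controls. The percentage decrease need not exactly match the decrease in COX-2.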